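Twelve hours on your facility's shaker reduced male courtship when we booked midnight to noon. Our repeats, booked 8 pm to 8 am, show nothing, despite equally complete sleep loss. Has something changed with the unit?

Probably not, since the sleep loss is just as complete. The likelier explanation is the booking time. Assuming lights-on at about 8 am, 12 hours of shaking that ends then can leave courtship near normal, whereas 12 hours ending at noon reduces it.

The reason is uncertain, because the booking changed both the hours of deprivation and, if you test straight afterwards, the time of the assay. There are three possibilities:

- Testing at 8 am catches the morning activity peak, when strong arousal may mask tiredness. By noon, males are heading into their siesta and a deficit may show more readily.
- Shaking until noon keeps males awake through the morning as well, which may matter more than the early night.
- If the repeats finish at 8 am but are tested later, the males can get recovery sleep.

I'd rebook midnight to noon and test within 30 minutes of removal. For a stronger deficit, book 16 hours, either 8 pm to noon or 4 pm to 8 am. To separate duration from timing, run both alongside your two 12-hour slots, testing each promptly to rule out recovery. Use about 25 males each, with rested controls at both test times. A deficit in every group except 8 pm to 8 am means both duration and timing matter.

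If the original slot also fails, ask us to check speed, pulse settings and rack mounting against your first booking, and compare male age, housing and the females used.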